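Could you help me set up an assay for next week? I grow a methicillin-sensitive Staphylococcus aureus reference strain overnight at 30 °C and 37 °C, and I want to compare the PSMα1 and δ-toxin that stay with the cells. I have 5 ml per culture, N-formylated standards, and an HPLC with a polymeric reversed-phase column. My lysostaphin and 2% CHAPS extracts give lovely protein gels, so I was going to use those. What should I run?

Please change the extraction first, and wash the cells without digesting them. A rich gel does not mean good recovery of these peptides. You can expect less from your cleared lysate than from CHAPS applied to whole cells, possibly because they stick to released proteins or lipids and get spun out. Do not report that extract as a total or use it to calculate an internal pool.

Start by pelleting each culture. Assay the medium too, because the surface accounts for only around 10–20% of what is recovered, and that share might differ between your conditions.

Give each pellet 10 minutes of vortexing in 300 µl of 6 M guanidine hydrochloride, followed by 5 minutes at roughly 20,000g. Your CHAPS would work, but guanidine pairs good recovery with little column wear.

Dry the liquid, take it up in 1 ml of 40% acetonitrile, and spin. Transfer 800 µl, dry it, redissolve it in 300 µl of water, and clarify before injecting 100 µl.

Pump at 1 ml/min with 0.1% trifluoroacetic acid and monitor 215 nm. Stay at 50% acetonitrile for about 32 minutes before an 18-minute ramp to 90%. Without that hold, your two targets may coelute. Read each mass from its own standard curve and divide by 1.33 ml (5 ml × 800/1000 × 100/300) to obtain extractable surface peptide per milliliter of culture.

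Keep one lysate as a breakage control for SDS-PAGE. At equal cell equivalents, your washes should show fewer bands.

The lysis effect rests on limited evidence, and its cause is untested. To gauge it, divide a pellet into whole and digested portions, with and without a known spike before centrifugation. Recovery is the spiked minus the unspiked result, divided by the amount added. Set the detector range on the whole-cell wash, and re-extract the debris with guanidine to look for anything missing.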